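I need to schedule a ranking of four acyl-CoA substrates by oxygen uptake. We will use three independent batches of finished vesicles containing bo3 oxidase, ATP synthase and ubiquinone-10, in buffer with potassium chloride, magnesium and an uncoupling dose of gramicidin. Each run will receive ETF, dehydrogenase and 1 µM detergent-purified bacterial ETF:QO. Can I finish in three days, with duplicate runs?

Reading an upstream activity in a system built to do more gives me pause, since the early steps can thrive while the last one fails. At this dose, ETF:QO added to finished vesicles supports electron transfer but impairs ATP synthesis, probably through proton leak. An ATP comparison would require new vesicles, with the enzyme incorporated before detergent removal.

For such damage to mislead me, though, my answer would have to depend on the gradient. Gramicidin already collapses it in every run, and I am ranking oxidation itself. Extra leak may well occur, but cannot change that order.

I will add ETF:QO directly and use one batch each day, running eight traces in random order plus substrate-free blanks. Averaging the duplicates will give three independent values per substrate in three days.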